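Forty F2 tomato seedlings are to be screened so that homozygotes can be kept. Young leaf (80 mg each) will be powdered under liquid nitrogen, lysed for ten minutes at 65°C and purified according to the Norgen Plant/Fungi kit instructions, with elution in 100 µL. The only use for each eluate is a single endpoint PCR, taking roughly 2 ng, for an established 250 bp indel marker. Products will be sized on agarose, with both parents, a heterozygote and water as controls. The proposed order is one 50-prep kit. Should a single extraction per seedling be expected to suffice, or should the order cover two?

Each seedling has to supply roughly 2 ng of DNA for one reaction. Column purification from 80 mg of young leaf ordinarily yields DNA on the microgram scale. Even a very poor recovery of 100 ng would give 1 ng/µL in the stated elution volume, so 2 µL would supply the PCR and the eluate would hold fifty such portions. Quantity therefore gives no reason to extract twice.

Quality is also unlikely to be limiting. Tomato leaves contain phenolics and polysaccharides that can inhibit amplification, but young tissue is favourable material, the kit is designed for plants, and so little template is required that carryover should be slight. Powdering under liquid nitrogen opens the tissue well enough for a ten-minute heated lysis. Any shearing from grinding or the column is immaterial to a target only 250 bp long.

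The remaining concern is keeping a plant under the wrong genotype. A heterozygote could be mistaken for a homozygote if one allele amplified poorly or the bands failed to separate. However, the marker is established, and the parental and heterozygous controls will show whether both products amplify and resolve, while water will reveal reagent contamination. Because both homozygous classes give a band, a failed reaction appears as an empty lane and cannot pass for either. Duplicate extractions would do little to improve these calls.

Forty seedlings use forty of the fifty preps. Even if both parents and the heterozygote need fresh extraction, seven remain for an occasional clogged column or lost tube, and the seedlings stay available for resampling. Normal segregation should give about ten plants of each homozygous class, so an isolated failure would hardly threaten the screen. Extracting everything twice would require at least eighty preps and double the grinding, to provide more of a material already in large excess.

A single extraction per seedling can be expected to suffice, and the order should stay at one 50-prep kit.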